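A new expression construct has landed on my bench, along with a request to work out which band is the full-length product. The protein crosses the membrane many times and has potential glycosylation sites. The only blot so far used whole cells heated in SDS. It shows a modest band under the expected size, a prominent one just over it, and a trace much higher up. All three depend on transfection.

Before naming anything, I have to know which bands the preparation made. Proteins this hydrophobic can aggregate irreversibly while unfolding in SDS, and turning the block down to 65°C wouldn't guarantee safety. Most of the material can end up in one clean band about a quarter above the monomer, looking just like a glycoform. Meanwhile, unusual SDS binding can carry the glycosylated monomer below the expected size. My modest band may be the one I want.

The deciding experiment is to process one harvest two ways. Half gets SDS and heat as before. The other half gets freeze-thawed with protease inhibitors and spun at 100,000 g for 30 minutes at 4°C. That pellet spends a night at 4°C in buffered saline containing 1% dodecyl maltoside and inhibitors. After another spin, the supernatant spends a second night in reducing SDS sample buffer at room temperature. Then both go on one gel.

If the harsh half gains upper bands and loses the lower one, I'll treat those upper bands as likely aggregates and draw my cutoff accordingly. There is little evidence that the spacing carries over between proteins. To confirm, I'll keep some gentle extract at 37°C for 0 to 2.5 hours and look for the same bands to grow. An upper band indifferent to handling could be a true modified form.

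Sugars come next. I'll denature gentle extract at 37°C and digest with Endo H and PNGase F, including a no-enzyme tube to reveal aggregation during incubation. A shift only shows glycans, which aggregates can have as well.

Finally, calling a band full length takes antibodies against both termini or mass spectrometry, ideally with endogenous protein for comparison. A small species that reacts mostly at one terminus may be a real fragment.

I won't learn the aggregates' composition from the paired lanes, or separate the effect of detergent from that of heat. Until they are run, I'll report tentative assignments with the lysis conditions attached.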